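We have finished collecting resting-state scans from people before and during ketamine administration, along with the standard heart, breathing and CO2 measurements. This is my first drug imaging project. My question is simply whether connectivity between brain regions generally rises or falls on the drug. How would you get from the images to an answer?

Most people would regress out those measurements and compare correlations. Yet even good recordings leave spatial artefacts behind. Under ketamine, that approach or tissue regression can suggest a general rise, while removing noise by independent component analysis (ICA) suggests a fall.

Run spatial ICA on each scan and verify the noise labels on and off drug. Remove those time courses in one model with your physiological regressors and 24 motion terms, high-passing everything at 0.01 Hz. Compare this against motion plus physiology, motion plus tissue signals, and motion plus ICA.

Also make phase-randomised copies of the ICA and physiological regressors, each correlating below 0.1 in magnitude with its original, and put them in the tissue model. If it still shows a rise, regressor count does not explain the fall. If it mimics ICA, suspect indiscriminate signal removal.

Test the Fisher-transformed correlation differences with false discovery rate correction, and report which survive every pipeline. Unless physiology and movement barely changed, favour ICA while showing the alternatives. The true direction remains uncertain, since ICA can also remove neural activity.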